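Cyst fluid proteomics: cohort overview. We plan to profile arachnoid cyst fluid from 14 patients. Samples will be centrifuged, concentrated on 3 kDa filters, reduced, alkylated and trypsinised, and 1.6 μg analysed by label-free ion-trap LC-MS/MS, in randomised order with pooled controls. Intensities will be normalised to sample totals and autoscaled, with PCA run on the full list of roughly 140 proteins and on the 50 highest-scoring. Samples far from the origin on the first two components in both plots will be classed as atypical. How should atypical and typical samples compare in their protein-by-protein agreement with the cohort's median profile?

Distance on your plots reflects standardised departures from the cohort mean, so it is worth asking whether one or two extreme proteins could create an outlier. Autoscaling makes that difficult. Each protein supplies only 1/140 or 1/50 of the total variance, and with 14 patients no value can lie more than about 3.5 standard deviations from the mean. The leading components will usually carry tens of proteins' worth of variance in the full list, so an extreme score needs many proteins moving together. Requiring it in the top 50 also guards against sporadic weak identifications, although the two lists are not independent.

One protein could still act indirectly through normalisation. If albumin or haemoglobin took a much larger share of the total, everything else would fall together, moving the sample on both plots while barely changing its rank correlation with the median. That requires a change of tens of percent of the total signal. The likely causes, blood or plasma admixture, also bring many other proteins, so they would usually produce a real, broad difference. Checking haemoglobin and apolipoprotein B, and repeating with median-ratio normalisation, would identify such cases.

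Finally, even a uniform cohort has some points furthest from the origin. Your pooled controls will show whether those distances exceed analytical scatter.

I would expect atypical samples to agree less well with the median profile, with larger deviations across many proteins and lower correlations, while typical samples lie closer to the identity line. Compare log ratios to the median, because the wide abundance range can keep raw correlations high for everyone. The atypical label should reflect a broad compositional difference, though it will not by itself tell you whether that comes from cyst biology or from sampling.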